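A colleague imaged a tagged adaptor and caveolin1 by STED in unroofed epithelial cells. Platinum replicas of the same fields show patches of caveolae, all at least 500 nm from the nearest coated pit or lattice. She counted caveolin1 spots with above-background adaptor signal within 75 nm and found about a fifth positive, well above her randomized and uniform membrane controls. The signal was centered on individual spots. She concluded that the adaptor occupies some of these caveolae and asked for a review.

Her conclusion is reasonable. Overlap at this level can deceive when caveolae directly border clathrin, since protein on the coat's rim then spills into the caveolar signal in a way that neither control captures. Such samples need a third stain for clathrin and separate scoring of nearby and distant caveolae. However, that spillover matters over roughly 100–150 nm, and her replicas put every scored patch at least 500 nm from a coat. Clathrin-bound protein cannot account for her signal, so restaining is unnecessary.

Her standard analysis is also sound. She scored spots individually, checked that the signal was centered, and compared occupancy with chance and with general membrane labeling. A real partner can be limited to a fifth of caveolae.

She can finish in the normal way by averaging about 100 aligned caveolae, comparing the adaptor's radial profile with that of caveolin1, and confirming with an antibody to the native protein. The report should show individual examples and specify that the finding concerns the bottom membranes of fixed cells.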